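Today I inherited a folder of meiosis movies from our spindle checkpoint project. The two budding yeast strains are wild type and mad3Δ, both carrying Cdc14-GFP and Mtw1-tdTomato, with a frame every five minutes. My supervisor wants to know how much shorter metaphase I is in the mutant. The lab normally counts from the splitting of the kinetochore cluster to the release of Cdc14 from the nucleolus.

Does release mark anaphase I in these strains? It becomes misleading when MAD1 or MAD2 is deleted, because it then often comes before kinetochore splitting, and bulk Rec8 loss has to take its place. My mutant is mad3Δ, which shortens metaphase while keeping those events in their normal order, so the lab's convention holds.

I will mark the splitting frame and the release frame in each cell, multiply the difference by five minutes, and compare the distributions between genotypes. The movies I already have are enough for this.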